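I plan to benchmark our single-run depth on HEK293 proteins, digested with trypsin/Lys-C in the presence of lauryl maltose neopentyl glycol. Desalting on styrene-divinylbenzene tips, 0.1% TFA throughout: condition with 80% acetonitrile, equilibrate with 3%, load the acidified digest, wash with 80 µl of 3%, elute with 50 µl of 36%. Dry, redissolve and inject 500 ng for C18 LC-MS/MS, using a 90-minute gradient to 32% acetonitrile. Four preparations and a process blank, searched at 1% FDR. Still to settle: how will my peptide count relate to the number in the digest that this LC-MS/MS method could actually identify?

The step worth examining is the 36% elution, since it will leave some very hydrophobic peptides on the tip. To lower your count appreciably, though, those would have to be peptides that your LC method could otherwise deliver, and your gradient ends at 32%. Styrene-divinylbenzene and C18 differ somewhat in selectivity, and TFA increases retention relative to formic acid, so the percentages aren't exactly interchangeable. Still, peptide retention falls steeply with organic content, most of your identifications will elute well below 32%, and 50 µl is many bed volumes for a typical tip. Losses should be confined to a thin fringe at the end of the gradient. Most of what stays behind would have emerged in the column wash, where you would identify little.

The opposite concern is surfactant coming through and suppressing signal. Lauryl maltose neopentyl glycol has two alkyl chains and binds reversed-phase material strongly, so it should largely stay on the tip at 36%, which is the benefit of that eluent. Any trace that escapes should elute after your analytical gradient.

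With the surfactant removed, drying and redissolving can also leave some hydrophobic peptide on the tube. That can lower late-eluting intensities, but a peptide disappears from your count only if it drops below the identification threshold. With enough material for 500 ng injections, I would expect a small loss of marginal identifications, much less than at low-nanogram input.

Your count should therefore be close to, and slightly below, what this LC-MS/MS method could identify from the digest, with the shortfall mostly among weak peptides at the extremes of retention. It is a fair benchmark of single-run depth for this gradient and load, and you can run it as planned.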